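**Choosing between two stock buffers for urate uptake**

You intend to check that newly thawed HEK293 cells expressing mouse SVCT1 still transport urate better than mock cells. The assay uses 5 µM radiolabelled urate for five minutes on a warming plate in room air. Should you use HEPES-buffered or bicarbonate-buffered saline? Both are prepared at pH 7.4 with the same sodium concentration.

Use the HEPES saline, because bicarbonate buffer loses carbon dioxide in room air and its pH drifts upward.

A third option, pH 10 buffer, becomes useful when a concentration series requires more urate than neutral saline can dissolve, as SVCT1 in these cells can retain its tracer activity through five minutes at that pH. Your assay needs only 5 µM, which is fully soluble, so there is nothing to gain from alkali. Keep to pH 7.4, subtract the mock counts, and judge the thawed cells on their net uptake.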